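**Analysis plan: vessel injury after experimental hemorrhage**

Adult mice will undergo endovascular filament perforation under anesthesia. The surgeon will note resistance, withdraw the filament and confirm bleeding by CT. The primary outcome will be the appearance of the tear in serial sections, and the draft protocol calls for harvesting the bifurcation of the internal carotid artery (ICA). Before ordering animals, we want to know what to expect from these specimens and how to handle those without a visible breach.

**Expectation.** Bifurcation specimens can miss the tear even when bleeding is confirmed. The filament can pierce the proximal intracranial ICA or the proximal anterior cerebral artery (ACA), and resistance does not establish the site. In freshly euthanized young adult females of some strains, half or more of punctures with blunted Prolene can be in the proximal ICA. Proximal injury also occurs in live mice, but we cannot assume the same rate.

**Collection.** The main change to the draft is that we will keep the whole intracranial ICA from the carotid canal onward, with a middle cerebral artery stump and the proximal ACA. This covers the known sites, although its reliability in recovering intact tears isn't established.

**Preliminary mapping.** We will first use 6–10 freshly euthanized mice, matching the study's strain, operator, filament and head position.

1. We will advance the blunted filament about 2 mm past resistance and leave it in place, noting that resistance is sometimes absent.
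2. We will open the skull laterally from the foramen magnum and remove the calvarium.
3. We will press gently on the cerebellum to separate the brain from the skull base.
4. Under a microscope, we will follow the filament from the carotid canal, record its exit and cut it before removing the brain.

**Sectioning.** Any exit away from the bifurcation will commit us to sectioning the whole segment from its proximal end. If all exits lie at the bifurcation, we will focus there while retaining the rest.

**Specimens without a breach.** We will finish sectioning the segment, then examine the stump in the skull base or try decalcifying bone and artery together.

**Reporting.** CT will determine whether hemorrhage occurred, which does not require finding the hole. If bleeding is confirmed but no breach is found, we will report the tear as unlocated and will not count the perforation as failed.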